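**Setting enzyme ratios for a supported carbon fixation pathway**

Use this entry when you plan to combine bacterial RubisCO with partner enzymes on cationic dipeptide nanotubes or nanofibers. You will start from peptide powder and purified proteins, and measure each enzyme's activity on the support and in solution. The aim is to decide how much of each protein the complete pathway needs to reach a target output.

Base the ratios on scaffold that was assembled and isolated before loading. Some of these peptides inhibit bacterial RubisCO when freshly dissolved, though their isolated nanotubes scarcely do. Growing the support around the enzymes can make RubisCO look like the bottleneck and give ratios that fail with the next lot.

1. Select a cationic scaffold for proteins with isoelectric points below 8, since they are negatively charged at the working pH. Similar neutral and anionic scaffolds fail with RubisCO. Reject any cationic one that precipitates it.
2. Dissolve peptide alone in 50 mM Bicine-NaOH, 10 mM magnesium chloride, pH 8.0, at 10–20 mM for tubes or 2.5–5 mM for fibers. Sonicate for 15 seconds and allow 64–72 hours at room temperature. Leaving protein out spares it the unassembled solution.
3. Centrifuge for one hour at 418,000 g and 4 °C, discard the supernatant, and resuspend in fresh buffer. This separates the scaffold from the probable inhibitor, free monomer, and works equally well if residual trifluoroacetic acid is to blame.
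4. Load about 0.8 mg/mL scaffold with at most 1 mg/mL RubisCO, which gives essentially complete capture. Recovery drops above 2 mg/mL, probably through precipitation. Include 1 mg/mL bovine serum albumin to improve recovery on lightly loaded fibers.
5. Hold at 4 °C for 16–20 hours to allow binding, then pellet and resuspend. RubisCO should retain around half to four-fifths of its soluble activity.
6. Load and assay each partner on isolated scaffold too, because RubisCO's behavior may not carry over. Change scaffold or loading if an enzyme loses well over half.
7. Divide the rate required at each reaction by the recovered activity per milligram of that enzyme added. This gives the starting amounts.
8. Assay the combined pathway, since a cascade can lose more than half its activity even on preformed scaffold. Adjust the amounts against that measurement and adopt them as the recipe.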